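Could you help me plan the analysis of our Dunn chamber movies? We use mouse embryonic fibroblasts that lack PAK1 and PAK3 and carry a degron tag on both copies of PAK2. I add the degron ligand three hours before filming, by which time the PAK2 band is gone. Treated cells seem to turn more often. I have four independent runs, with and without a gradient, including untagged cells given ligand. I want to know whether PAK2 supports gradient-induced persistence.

Compare the gradient response directly between ligand and vehicle. Calculate net displacement over path length for equally long recordings, subtract each treatment's no-gradient mean, and treat runs as replicates. Use the untagged cells to exclude ligand side effects.

Had you used a kinase inhibitor, lingering inactive PAK might have scaffolded excess PI3K signalling. That effect varies between labs, and you would check it with phospho-AKT, cortactin rings and PI3K co-inhibition. Your protein is gone, so those additions are unnecessary. A reduced response supports a role for PAK2 protein, without singling out catalysis.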